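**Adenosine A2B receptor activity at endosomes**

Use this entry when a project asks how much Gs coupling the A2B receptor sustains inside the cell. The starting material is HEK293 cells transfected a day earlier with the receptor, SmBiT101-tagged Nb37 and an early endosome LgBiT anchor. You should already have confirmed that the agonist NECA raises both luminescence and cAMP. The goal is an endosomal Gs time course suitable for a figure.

1. Prepare two tubes from one cell suspension containing 5 µM coelenterazine-h. You need both because most of A2B's endosomal Nb37 response depends on Gq/11, and a rise in cAMP says nothing about the sensor's specificity.
2. Treat one with **1 µM YM-254890** to block Gq/11. Match the solvent in the other with 0.1% DMSO.
3. Plate 100 µL per well and allow 30 minutes at 37°C for inhibition to develop. Leave the compound in so that Gq/11 stays blocked.
4. Collect a 5-minute baseline, then follow NECA and vehicle wells from each tube for 30 minutes. Separate vehicle wells account for any drift caused by pretreatment.
5. Express readings as fold over baseline, and take NECA minus vehicle within each tube. **Plot the YM-254890 result as Gs**, even if it is small, because the untreated curve greatly overstates Gs coupling.
6. Verify the assignment in Gαs/Gαolf double-knockout cells, where the compound should abolish any remaining response. This matters because the evidence is limited to overexpressed receptors at high agonist concentrations.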